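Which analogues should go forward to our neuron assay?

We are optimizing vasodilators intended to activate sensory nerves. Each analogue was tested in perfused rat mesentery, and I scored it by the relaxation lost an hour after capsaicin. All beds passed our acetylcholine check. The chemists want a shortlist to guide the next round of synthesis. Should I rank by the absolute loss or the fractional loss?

Either ranking could steer your chemists toward endothelial nitric oxide (NO) stimulators. CGRP released during capsaicin exposure can erase almost the entire NO response within an hour, so such compounds would score highly. Beds still pass your check because prostanoids compensate.

Find out whether this happened using separate capsaicin and vehicle beds, at baseline and at your dosing time. After 15 minutes of 10 µM indomethacin, kept present, raise tone with 70 mM KCl (replacing sodium) and give 100 nM acetylcholine for a minute. Loss of that relaxation, while 300 nM SNAP for two minutes still works, means your score may mix two mechanisms.

Then rerun candidates under indomethacin, with and without at least 45 minutes of 100 µM nitro-L-arginine, matching phenylephrine tone. Rank them by vehicle percentage relaxation minus capsaicin percentage relaxation with both inhibitors present. Before dropping low scorers, try 300 nM CGRP(8–37) in fresh beds, since nerves and NO can operate in series. Only one laboratory's male rat work underlies this warning, so do the acetylcholine test before repeating the whole series.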